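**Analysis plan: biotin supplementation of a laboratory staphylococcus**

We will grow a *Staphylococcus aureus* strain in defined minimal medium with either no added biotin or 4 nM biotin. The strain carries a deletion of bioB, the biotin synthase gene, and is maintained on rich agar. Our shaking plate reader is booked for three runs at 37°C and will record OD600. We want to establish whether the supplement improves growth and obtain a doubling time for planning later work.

**Rationale.** A comparison at the optimum can mislead when a bacterium makes its own vitamin. Wild-type *S. aureus*, for instance, may gain nothing from biotin at 37°C while growing clearly faster with it at 30°C. That pattern is not consistent across laboratories, and anyone using a wild type should check both temperatures. Our strain lacks biotin synthase, however, so it needs an outside supply at the optimum too. We will proceed at 37°C.

**Procedure and analysis**

1. Treat the base medium with streptavidin to remove trace biotin, because a few nanomolar can fully support growth. Remove the streptavidin, for example by using it on beads, before supplementing.
2. Wash an overnight rich-medium culture once in biotin-free medium and dilute it to OD600 0.0001 to limit carryover.
3. Dispense 500 µL per well into a 48-well plate, including unsupplemented cultures, cultures with 4 nM biotin and uninoculated blanks.
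4. Estimate the run length as lag + doubling time × log2(target OD/starting OD), allowing provisionally for doubling times of hours. Shake the plate and read it every 15 minutes.
5. Subtract the blanks and fit ln(OD) against time over the exponential phase of each growing culture. Divide ln2 by the slope to obtain the doubling time.
6. Start each of the three runs from a separate colony. Report the mean and spread across runs, together with the medium and temperature.

**Interpretation.** We expect sustained growth only in supplemented wells, which would show that biotin benefits this strain. Flat curves will be recorded as no detectable growth and will not be assigned a doubling time. If unsupplemented wells grow, we will check for residual biotin, carryover and contamination, and confirm the strain's identity. If neither condition grows, we will check the inoculum and the other medium components.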